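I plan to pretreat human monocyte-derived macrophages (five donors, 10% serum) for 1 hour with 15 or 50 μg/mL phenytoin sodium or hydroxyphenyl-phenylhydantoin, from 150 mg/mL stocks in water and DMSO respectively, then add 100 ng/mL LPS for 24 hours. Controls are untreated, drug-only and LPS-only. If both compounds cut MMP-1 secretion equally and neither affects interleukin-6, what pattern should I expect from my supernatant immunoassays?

You should see MMP-1 fall below the LPS-only level by a similar amount with both compounds at matching doses, while interleukin-6 stays about as high as with LPS alone. Untreated and drug-only wells should contain little interleukin-6 and low, basal or slightly reduced MMP-1. If suppression has not plateaued by 15 μg/mL, it will be greater at 50 μg/mL.

The one asymmetry is that only the metabolite brings DMSO with it, and you have no vehicle control. However, your stock is diluted 10,000-fold and 3,000-fold, giving 0.01% and about 0.033% DMSO. Both are well below the 0.1% routinely tolerated by macrophages, and appreciable effects on viability or secretion generally need several tenths of a percent or more. The solvent should not separate the two compounds.

Their molecular weights are also close, about 274 and 268, so equal mass doses are nearly equimolar. Donors will differ considerably in absolute output, so compare each treatment with that donor's LPS-only wells. The MMP-1 ratios should sit together below one, and the interleukin-6 ratios near one.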